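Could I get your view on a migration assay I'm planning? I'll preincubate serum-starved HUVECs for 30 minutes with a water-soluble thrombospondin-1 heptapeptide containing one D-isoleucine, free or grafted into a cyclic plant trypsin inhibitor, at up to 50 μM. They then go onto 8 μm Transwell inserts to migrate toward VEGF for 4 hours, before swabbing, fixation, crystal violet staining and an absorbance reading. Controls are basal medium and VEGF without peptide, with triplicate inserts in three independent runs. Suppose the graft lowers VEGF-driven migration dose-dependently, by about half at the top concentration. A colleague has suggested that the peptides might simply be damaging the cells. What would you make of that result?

A HUVEC in this assay is starved, detached, held with peptide for half an hour and then settled onto a membrane, where it must attach, spread and crawl through a pore. A dying cell would fail at this and leave less crystal violet underneath, so the colleague's concern is reasonable. Starvation and handling are shared with the VEGF control, however, and the peptide itself would have to disable roughly half the cells within four and a half hours to explain the result.

In the first minutes, the danger would be membrane lysis. That usually requires a substantial amphipathic or hydrophobic surface, which a soluble heptapeptide lacks. Plant trypsin inhibitor scaffolds are also generally well tolerated at these concentrations, unlike the membrane-active kalata cyclotides. One D-isoleucine mainly alters conformation and protease resistance, giving little reason to expect lysis.

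Over the following hours, the cell might receive an apoptotic signal, since thrombospondin-1 sequences can trigger endothelial death. That response generally develops over many hours to a day, whereas effects on motility arise quickly. Even after starvation, death on the required scale is unlikely by fixation, so the cells should still be alive and capable of responding when migration is measured.

The result is therefore best read as dose-dependent inhibition of VEGF-driven migration by the graft, reaching about half at 50 μM. A live/dead stain on equally starved cells after the same exposure would answer the colleague directly, and will probably show viability close to that of the control.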